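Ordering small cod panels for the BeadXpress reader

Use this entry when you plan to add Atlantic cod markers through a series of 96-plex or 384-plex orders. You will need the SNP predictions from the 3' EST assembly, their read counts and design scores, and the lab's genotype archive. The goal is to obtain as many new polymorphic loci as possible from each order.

1. Put untried contigs and those whose assay failed at the top of the list, and those that scored monomorphic at the bottom. On a cod follow-up GoldenGate array, the first two kinds cost about two assays per marker and the last about three. A single "unsuccessful" category hides this difference.
2. Within each group, require at least four reads and a minor allele frequency above 25%. The costs assume this filter, and picks based on annotation run nearer four assays per marker.
3. Select a different SNP on each failed contig, since the expected yield applies to a fresh site.
4. Exempt any SNP already confirmed as polymorphic in your target population. A monomorphic neighbour does not outweigh direct evidence.
5. Log yield by contig history across orders. The ranking rests on one array and needs checking in this format. Collect roughly 150 assays per group, because scatter can hide the gap in smaller sets.
6. If those yields prove similar, stop sorting by history. Until then, order from monomorphic contigs only for required genes or unfilled space.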